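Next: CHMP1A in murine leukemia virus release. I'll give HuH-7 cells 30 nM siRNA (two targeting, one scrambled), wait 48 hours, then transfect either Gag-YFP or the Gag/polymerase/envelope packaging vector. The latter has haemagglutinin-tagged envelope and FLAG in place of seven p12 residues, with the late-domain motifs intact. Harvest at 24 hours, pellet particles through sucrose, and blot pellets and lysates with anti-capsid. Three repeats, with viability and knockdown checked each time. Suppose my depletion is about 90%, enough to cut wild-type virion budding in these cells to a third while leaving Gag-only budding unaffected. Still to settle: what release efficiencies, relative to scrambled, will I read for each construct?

I should read about 0.33 for the packaging construct and about 1.0 for Gag-YFP, each relative to its own scrambled control. Both targeting siRNAs should give that pattern if they deplete equally well.

Release efficiency is the pellet signal divided by the total in pellet plus lysate, corrected for the proportions loaded. For the packaging construct I'll sum the Gag precursor and its capsid-containing products, and for Gag-YFP I'll use the fusion band. That allows for differences in expression and processing. Giving the siRNA a 48-hour start means the particles are made while CHMP1A is already low.

Could the FLAG in p12 itself create a dependence on CHMP1A? It is worth a thought, because p12 carries the PPPY late domain and only the packaging construct has this tag. The tag would have to alter how Gag recruits the ESCRT machinery, yet it replaces just seven residues and leaves the late-domain motifs intact. Any general loss of budding efficiency would also occur in the scrambled wells and divide out. Most importantly, the supposed drop to a third already applies to wild-type virions, so the dependence exists without the tag. The tagged construct only has to behave like its parent, and I have no good reason to expect otherwise.

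I'll use the constructs as planned, expecting roughly a two-thirds reduction in virion release and unchanged Gag-YFP release.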